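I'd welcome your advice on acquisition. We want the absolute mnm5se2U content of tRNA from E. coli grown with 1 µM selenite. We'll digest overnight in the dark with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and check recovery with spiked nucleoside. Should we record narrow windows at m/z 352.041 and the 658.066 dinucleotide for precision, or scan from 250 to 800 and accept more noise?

Think about the hours that your delicate residue will spend among active enzymes. Given time, a treatment intended for one transformation can accomplish others, draining the form you meant to measure. Protein chemists meet this when maleimide dye, left overnight with a blocked cysteine, settles on amines and gives a convincing but wrongly labelled probe.

Your long digestion offers a similar opportunity. Narrow windows would miss any third form, and you could credit the cells with too little selenium modification.

Such a form is known for mnm5se2U, as for mnm5s2U and its geranyl relative. It is 154 Da heavier than the nucleoside and apparently arises as the dinucleotide is cut. Its structure and yield are unsettled, and the evidence is only qualitative. Your dinucleotide could nearly disappear, and your spike recover perfectly, while you still undercount.

Take the wide scan. Extract 506.0 ± 0.2 along with your two ions, without assuming that they co-elute, and look for selenium isotopes, adding MS/MS scans that reach below m/z 250 to catch the modified-base fragments. Try several enzyme doses and times to see whether the response-corrected sum holds steady. If the extra forms are appreciable and you lack standards for them, present the free nucleoside as a minimum.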